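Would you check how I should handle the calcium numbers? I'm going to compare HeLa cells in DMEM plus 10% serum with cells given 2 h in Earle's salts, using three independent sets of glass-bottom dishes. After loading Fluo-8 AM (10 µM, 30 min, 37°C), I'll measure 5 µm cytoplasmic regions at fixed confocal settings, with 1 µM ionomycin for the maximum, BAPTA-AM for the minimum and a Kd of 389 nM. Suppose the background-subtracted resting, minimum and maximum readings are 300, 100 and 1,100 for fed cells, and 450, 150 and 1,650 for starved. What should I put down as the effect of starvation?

For a single-wavelength indicator, free calcium equals Kd × (F − Fmin)/(Fmax − F). Fed cells give 389 × 200/800, or about 97 nM. Starved cells give 389 × 300/1,200, also about 97 nM. In both, the dye is 20% occupied, comfortably away from saturation.

The raw signal is 50% higher after starvation, and dye handling could readily produce that. Serum esterases and protein binding reduce AM ester loading, while starvation may alter retention or cell thickness. However, the minimum and maximum also rise by exactly 50%, as expected for more dye in the measured volume, and this factor cancels in the calculation. Extra dye, plausibly tens of micromolar or more, buffers fast transients, but resting free calcium is set by the balance of pumps and leaks, which has ample time to re-establish during loading.

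The remaining concern is whether the calibration differs between conditions. Ionomycin must bring calcium to roughly 10 µM to reach 96% saturation. Standard DMEM and calcium-containing Earle's salts both supply about 1.8 mM outside, so the supply is ample, although serum binds ionomycin and calibration is best done in the same serum-free buffer. A maximum underestimated by 10% in one group would shift its estimate by only about 12 nM. To conceal a true 50% calcium rise, the starved maximum would instead have to be overestimated by roughly a third, or its Kd be 50% higher. The identical elevenfold range in both groups gives no sign of such unequal behaviour.

The entry should be no detectable effect of starvation on resting cytosolic calcium: approximately 97 nM in both conditions, a ratio of 1.0. Calculate this separately for each of the three sets to obtain the uncertainty, and treat the absolute concentration as approximate because the Kd is assumed. The 50% brighter fluorescence most likely reflects greater dye content.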